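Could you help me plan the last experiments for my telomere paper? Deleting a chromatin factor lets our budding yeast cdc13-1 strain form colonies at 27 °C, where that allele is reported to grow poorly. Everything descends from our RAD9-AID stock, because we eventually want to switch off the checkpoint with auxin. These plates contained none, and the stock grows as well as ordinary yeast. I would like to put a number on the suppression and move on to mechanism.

Cross native RAD9 back in and retest the rescue before assigning it to the chromatin factor. Degrons sometimes remove most of a protein without induction. Unstressed yeast hardly needs Rad9, whereas losing it improves cdc13-1 growth, so a tag present throughout your collection could selectively help the mutants.

1. Recover wild type, each single mutant and the double with both RAD9 alleles. Prioritize the untagged double and tagged cdc13-1.
2. Plate independent cultures at 23 °C and 27 °C, and express survival as warm colonies divided by cool colonies. Report double-mutant survival minus cdc13-1 survival, with uncertainty, separately for each allele.
3. Probe stage-matched, auxin-free extracts with an antibody to Rad9, which detects both forms.
4. Attribute rescue in untagged cells to the deletion, rescue of the tagged single to the tag, and rescue needing both to their combination.
5. If Rad9 is reduced, restore its normal level, which should undo the tag's contribution.

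Should untagged rescue fail, the factor could still participate, because deleting it might also impair growth by another route.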